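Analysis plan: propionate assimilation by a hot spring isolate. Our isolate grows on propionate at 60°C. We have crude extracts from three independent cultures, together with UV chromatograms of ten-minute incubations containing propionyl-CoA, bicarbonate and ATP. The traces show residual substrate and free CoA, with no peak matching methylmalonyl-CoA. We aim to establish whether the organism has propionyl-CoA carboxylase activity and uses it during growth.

Reporting "no activity" from these traces would confuse product survival with product formation. Hot extract can hydrolyze methylmalonyl-CoA before it accumulates or reaches the mutase, leaving neither a thioester peak nor succinate. Our primary endpoint will therefore be free [¹³C]methylmalonate formed from [¹³C]bicarbonate.

**Stability.** We will spike authentic methylmalonyl-CoA into extract at 60°C and fit its loss constant, k. Under constant production, the fraction remaining at time t is (1 − exp(−kt))/(kt). If the spike persists, direct chromatography is adequate and the missing peak needs another explanation. If it vanishes without yielding methylmalonate, we will follow downstream products.

**Incubation.** Reactions at 60°C will contain extract, 100 mM Tris at pH 7.8, 1 mM propionyl-CoA, 40 mM NaH¹³CO₃, and 5 mM each of ATP, MgCl₂ and dithioerythritol. Controls will omit ATP or propionyl-CoA. Aliquots will be stopped at 0, 5 and 10 minutes.

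**Detection.** We will dry aliquots under nitrogen, avoiding hot acid because it can decarboxylate malonates. Residues will be heated in equal volumes of MTBSTFA and anhydrous acetonitrile for 30 minutes at 70°C. GC-MS will record the [M−57]⁺ ions at m/z 289 and 290, with standards distinguishing methylmalonate from isomeric succinate by retention time.

**Decision rule.** We will subtract natural M+1 from the 290 signal, using an unlabeled standard's ratio, roughly 0.24 times the 289 signal. An increase over time requiring both ATP and propionyl-CoA will count as activity. Reporting rates would also require calibrated recovery and accounting for remaining thioester and downstream products.

**Use during growth.** Cultures will receive 10% uniformly ¹³C-labeled propionate. Abundant M+3 in protein-derived alanine would favor the methylcitrate cycle. Mostly M+1 and M+2 in labeled alanine and aspartate would fit carboxylation with extensive citric acid cycle turnover. Extract activities and comparative proteomics will provide confirmation.

**Limits.** Experience with this assay is narrow, which makes the spike check necessary. It will not distinguish chemical from enzymatic hydrolysis.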